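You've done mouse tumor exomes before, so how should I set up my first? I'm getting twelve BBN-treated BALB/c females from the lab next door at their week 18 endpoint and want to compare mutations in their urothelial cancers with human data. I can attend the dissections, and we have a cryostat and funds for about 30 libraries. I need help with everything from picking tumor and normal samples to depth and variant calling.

I haven't run exomes myself, but I would budget for twelve tumor and normal pairs, leaving six libraries for repeats or separate lesions. In BALB/c females on 0.05% BBN and standard chow, expect cancers mainly in the renal pelvis or ureter. Site may vary with diet and facility, so ask for the neighbors' protocol and previous histology, and confirm yours before ordering libraries. These cancers can kill before week 18, so arrange monitoring now for weight loss, hunching and hematuria, and collect from mice euthanized early.

At dissection, freeze tail or spleen first with clean instruments. Normal-looking urothelium, including the opposite ureter, is mutagenized and makes a poor control. Take both kidneys, both entire ureters and the bladder. Open the pelves and bladder, photograph everything, freeze lesions in OCT by site and side, and fix a portion if size allows. Freeze and section normal-looking pelves and ureters too. Have a pathologist mark an H&E, then macrodissect ten to twenty adjacent 10 µm sections, aiming for at least 40% tumor and 100 to 200 ng of DNA. Flat lesions may need laser capture. If cancers are scarce, save funds for a later cohort.

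Use mouse exome capture with paired 100 or 150 base reads, targeting 150× for tumors and 60× for normals. Align to GRCm39 with BWA-MEM, mark duplicates, run paired Mutect2 and its filters, and annotate with VEP. Also filter against your pooled normal calls and known BALB/c variants, since the reference is C57BL/6J.

Compare orthologous genes, pathways and mutational signatures with human upper tract urothelial carcinoma cohorts, since mutation profiles differ by site. For any bladder cancers, use TCGA for muscle-invasive tumors or UROMOL for earlier disease. With twelve mice at most, treat gene frequencies as descriptive.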